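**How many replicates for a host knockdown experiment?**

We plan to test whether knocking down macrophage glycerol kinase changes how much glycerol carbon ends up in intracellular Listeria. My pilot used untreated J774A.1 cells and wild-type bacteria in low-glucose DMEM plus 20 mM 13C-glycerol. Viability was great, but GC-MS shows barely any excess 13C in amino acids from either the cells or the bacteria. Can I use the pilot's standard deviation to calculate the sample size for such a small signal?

**Best answer**

That standard deviation probably describes background noise, and extra replicates will not rescue a missing signal. Low-glucose DMEM still has about 5.5 mM glucose. Labelling from glycerol can disappear from both J774A.1 cells and their Listeria at only 2.5 mM, with no warning from viability. You could wrongly conclude that your knockdown does nothing.

Redo the pilot first. Maintain the cells with glucose up to infection, then rinse and replace the medium with glucose-free RPMI, 20 mM [U-13C3]glycerol and 2 mM glutamine. Any gentamicin medium must also lack glucose. Limit the incubation to about six hours, as extended withdrawal harms this line. The glucose effect is not well characterised, so run your current medium alongside, and compare survival and colony counts too.

After natural-abundance correction, expect something like a tenth of bacterial alanine carbon to be labelled, with several times less in the host. Once you see that pattern, estimate your variance from independent infections and calculate the sample size. Your eventual knockdown result will apply to glucose-deprived cells, where reliance on glycerol may be greater.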